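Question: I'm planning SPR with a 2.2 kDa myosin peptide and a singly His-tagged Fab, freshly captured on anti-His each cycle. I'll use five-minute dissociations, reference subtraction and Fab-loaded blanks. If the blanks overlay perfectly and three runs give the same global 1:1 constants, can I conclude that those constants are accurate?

Best answer: Your controls test a weak attachment without the exposure that matters. A layer can hold at one stage and lift at the next, in every replicate. Never-dried molybdenum disulfide filter coatings survive assembly yet can peel in storage water, probably through poor contact with their support.

Your layer is Fab, over twenty times heavier than the peptide, so a small loss could give a reproducibly excessive kd.

Antigen binding itself appears able to knock singly tagged Fab off the chip, and perfect blanks won't correct that. Check whether rising concentrations bring downturns or tails below baseline. If so, exclude reference binding and drop the global fit. Fit association up to the plateau only, then fit dissociation separately with a free offset, negative values included.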